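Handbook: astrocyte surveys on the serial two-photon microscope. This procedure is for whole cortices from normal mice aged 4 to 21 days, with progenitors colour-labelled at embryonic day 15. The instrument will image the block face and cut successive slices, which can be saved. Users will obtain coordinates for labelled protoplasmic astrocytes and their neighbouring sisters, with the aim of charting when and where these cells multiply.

1. Inject EdU 24 hours before fixation. Coordinates alone mislead, because about a fifth of these astrocytes sit in tight sister pairs throughout this period, even as division wanes.
2. Develop EdU in the saved slices and score the positive share of labelled astrocytes by age and depth. Recent divisions favour the upper layers, whereas pairs appear at every depth.
3. List sisters under 6 µm apart separately, as spatial arrangement, since treating them as new divisions exaggerates late proliferation.
4. Draw the proliferation chart from the EdU scores.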